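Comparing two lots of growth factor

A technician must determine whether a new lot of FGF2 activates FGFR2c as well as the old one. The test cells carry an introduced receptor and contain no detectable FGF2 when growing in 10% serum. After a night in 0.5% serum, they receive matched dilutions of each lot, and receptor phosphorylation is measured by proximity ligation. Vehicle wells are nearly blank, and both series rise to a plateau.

Keep the overnight starvation and compare the curves as usual. Starvation can mislead when the question concerns self-stimulation, because it may suppress endogenous FGF2 while sparing the response to added ligand. Such questions call for 10% serum with a starved comparison. The effect varies among cell types and laboratories, so check ligand in both media when adopting another line. These cells, however, have no detectable FGF2 to lose, and only supplied ligand is under test. Fit puncta per nucleus against log concentration, then compare half-maximal concentrations and plateaus.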